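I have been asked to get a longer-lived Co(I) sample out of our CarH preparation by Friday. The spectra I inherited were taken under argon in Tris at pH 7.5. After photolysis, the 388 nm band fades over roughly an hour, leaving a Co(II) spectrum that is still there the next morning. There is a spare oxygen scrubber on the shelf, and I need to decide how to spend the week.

The usual response is to degas harder, but that leaves the Tris, in which CarH loses Co(I) faster than in phosphate even anaerobically. A substantial leak would also give Co(III), whereas this Co(II) persists. I will exchange half the protein thoroughly into 50 mM sodium phosphate with 100 mM NaCl. Then I will compare both halves at 388 nm, matching pH 7.5, ionic strength, temperature, degassing and light. Trace oxygen remains possible, but until I have compared buffers, that hour describes only CarH in Tris.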